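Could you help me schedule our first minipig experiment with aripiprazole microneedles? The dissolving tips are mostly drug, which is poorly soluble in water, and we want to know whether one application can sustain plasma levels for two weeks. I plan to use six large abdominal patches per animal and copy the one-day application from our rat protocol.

Start with 48 hours under a dressing. High-load islatravir tips can need two days or more in live minipigs, so one-day wear delivers almost nothing despite working in rats. Aripiprazole needs its own timing established.

Put final patches on matched sites on live minipigs, removing half at 48 hours and half at 96. Inspect the tips, and assay patches, dressings and wipes against unworn patches. Extend wear if later removal leaves less drug, and keep 48 hours if both leave little. If both leave most, try longer wear, better insertion or reformulation. Adopt the schedule once plasma confirms lasting exposure.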